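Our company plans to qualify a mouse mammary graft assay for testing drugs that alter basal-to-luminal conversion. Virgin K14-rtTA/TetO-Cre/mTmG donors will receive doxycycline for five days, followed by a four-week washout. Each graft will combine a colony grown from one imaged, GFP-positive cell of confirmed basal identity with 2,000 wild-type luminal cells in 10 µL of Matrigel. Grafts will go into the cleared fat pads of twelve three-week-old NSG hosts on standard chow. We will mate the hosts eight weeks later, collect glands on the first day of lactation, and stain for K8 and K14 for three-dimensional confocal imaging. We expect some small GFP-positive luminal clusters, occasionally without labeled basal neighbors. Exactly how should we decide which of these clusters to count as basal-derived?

Let's start with where GFP could come from. Each graft has one labeled founder, imaged and confirmed as basal, and its reporter recombination is permanent and inherited. Neither the added luminal cells nor the hosts carry the reporter.

We might worry about lingering doxycycline, leaky Cre or K14 expression during pregnancy. In an intact reporter gland, those could label luminal cells directly. Here, every reporter-bearing cell already descends from the green founder, so further Cre activity cannot create a new labeled lineage. A contaminating donor luminal cell is likewise excluded by the verified single-cell start.

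Should we require a labeled basal neighbor? Eight weeks of outgrowth and roughly three of pregnancy give relatives plenty of time to separate. Ducts extend over millimeters, while a cell is about ten micrometers across, and a converted luminal cell can populate an alveolus far from its basal relatives. Those relatives may also be lost. Requiring proximity would discard real conversions, and a minimum cluster size would confuse drug effects on proliferation with effects on conversion.

Could we misread the image? Thin green myoepithelial processes wrap around unlabeled luminal cells, and milk can autofluoresce. Neither should produce a complete membrane outline around a K8-positive cell, which our three-dimensional imaging can distinguish. Fusion is conceivable, but it is an unlikely source of recurring clusters.

So we should count every cluster in the luminal layer whose cells are K8-positive, K14-negative and outlined by their own membrane GFP, including the lateral and apical surfaces, regardless of size or labeled basal neighbors. Green cells expressing both keratins are also basal-derived, but we should record them separately because their luminal conversion is uncertain.

We can be highly confident of that ancestry and proceed as planned, expecting the isolated clusters to be true descendants of the basal founder.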